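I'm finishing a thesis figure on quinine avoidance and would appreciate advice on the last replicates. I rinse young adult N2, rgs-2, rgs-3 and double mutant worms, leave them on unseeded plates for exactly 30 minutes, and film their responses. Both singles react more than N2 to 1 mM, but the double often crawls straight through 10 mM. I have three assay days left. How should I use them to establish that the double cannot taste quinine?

Spend them checking whether the double recovers. Expect singles to flip from defective to hypersensitive by about 30 minutes off food and the double only by 45–60. Repeating your current wait could simply reinforce the wrong conclusion.

Each day, stagger separate plates of all four strains for testing at 10, 30, 45 and 60 minutes with buffer and both doses, totaling at least 40 worms per condition overall. Subtract N2 at each point, since its response fades, and extend rising curves. Recovery at 10 mM with hypersensitivity at 1 mM would overturn your interpretation.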